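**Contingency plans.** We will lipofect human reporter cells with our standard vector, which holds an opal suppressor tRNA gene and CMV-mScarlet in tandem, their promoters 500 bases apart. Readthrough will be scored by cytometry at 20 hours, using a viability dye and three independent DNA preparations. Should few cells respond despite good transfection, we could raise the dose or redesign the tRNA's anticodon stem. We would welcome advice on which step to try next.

**Review.** Both fallbacks leave the gene of interest beside a heavily transcribed neighbour. A gene's performance can depend on what else is active on the same DNA, even when the two use separate enzymes, and a fault of context is then easily blamed on the gene itself.

The neighbour here is the Pol II marker, and the gene you would blame is the Pol III-transcribed tRNA. This arrangement can itself produce the disappointment you describe, lowering the responding fraction severalfold to less than 2% by 20 hours. Misplacement of the plasmid within the nucleus has been proposed as the reason, but not established. Since marker-positive cells stay plentiful and the remaining responders stay bright, you might spend months redesigning a sound tRNA.

I would make separating the genes your first contingency. A higher dose is an uncertain cure, as every added copy still carries the marker cassette, and a convergent layout does no better than tandem. Move the tRNA to a backbone free of Pol II cassettes and supply mScarlet by co-transfection.

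Then compare that mixture with the tRNA plasmid alone, the standard vector, and the standard vector with its marker cassette inactivated. Use equal copy numbers, promoterless filler and a marker-only background control. If marker activity is responsible, inactivation should raise the percentage of live cells showing readthrough without changing plasmid size. Read at 12 and 20 hours, and turn to redesign only if the tRNA also performs poorly alone.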